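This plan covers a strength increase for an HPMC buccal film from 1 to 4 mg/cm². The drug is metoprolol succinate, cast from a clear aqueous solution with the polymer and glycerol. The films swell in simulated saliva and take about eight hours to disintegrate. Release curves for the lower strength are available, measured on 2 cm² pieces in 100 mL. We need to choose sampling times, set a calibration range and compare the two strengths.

Higher loading can reduce released mass when amorphous nanoparticles of a poorly soluble drug supersaturate a long-lived gel and, presumably, precipitate there. Metoprolol succinate is freely water soluble and enters this film as a solution, so that mechanism does not apply. Ordinary diffusion-based planning is appropriate.

We will initially assume similar fractional release at both strengths, giving roughly four times the released mass from the stronger film. Concentration equals measured payload × area × fraction released ÷ volume. At nominal content, complete release gives 20 and 80 µg/mL, so standards will span 1 to 100 µg/mL.

Six pieces per strength will be sampled at 5, 15, 30, 60, 120, 240 and 480 minutes. Cumulative amounts will be corrected for withdrawn medium and normalized to assayed content. We will fit release against the square root of time up to about 60% released, inspect the residuals and compare slopes with confidence intervals. Both percentage and mass per area will be reported. Development will continue with the existing HPMC matrix.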